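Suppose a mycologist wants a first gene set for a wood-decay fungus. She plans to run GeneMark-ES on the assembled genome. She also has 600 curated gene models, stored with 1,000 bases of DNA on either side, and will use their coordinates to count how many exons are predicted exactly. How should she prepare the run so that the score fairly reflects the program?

Start from where a gene finder gets its parameters. A supervised program learns from exported records, each containing a gene and two flanks. Flank length is thus an input to training, and it can change the predictions even when the genes stay the same. In Toxoplasma gondii, SNAP trained on 500 to 1,000 genes gives up as much as ten or so points of exon accuracy when flanks grow from 250 to 1,000 bases, whereas GlimmerHMM's exon scores hold steady. It follows that anyone supplying training genes should pick a length for each program.

Now trace the inputs here. GeneMark-ES trains itself directly on the assembly. The curated genes enter only at scoring, as coordinates, so the 1,000 bases stored beside them have no route into the model. Trimming those records would change neither the predictions nor the reference exons.

There is therefore no flank length to tune. She should run GeneMark-ES as usual for a fungus and score within the curated genes, counting an exon as correct when both boundaries match.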